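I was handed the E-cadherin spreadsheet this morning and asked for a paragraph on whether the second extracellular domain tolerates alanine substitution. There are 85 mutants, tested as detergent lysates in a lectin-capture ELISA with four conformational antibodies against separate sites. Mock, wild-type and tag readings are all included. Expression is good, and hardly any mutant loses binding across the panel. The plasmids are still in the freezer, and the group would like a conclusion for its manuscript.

These absorbances come from molecules pulled out of membranes and then retained by lectin. Either step might hide defects, so I cannot infer tolerance yet. Cells could reveal many more impaired mutants, though evidence is too thin to predict that here.

I'll repeat the titrated panel by flow cytometry on fixed, permeabilized cells, including every ELISA pass. In both formats I'll calculate 100 × (mutant − mock)/(wild type − mock), flag mutants with all four antibodies below 50%, and compare calls. Meanwhile, my paragraph will claim only retained binding in captured lysates.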